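A vanished band might suggest that a viral RNA polymerase has died. Yet with a primer that overlaps its template by one base too many, merely adding another nucleotide can erase the product. That nucleotide probably takes the active site from the poorly seated primer.

A blank lane can also mislead in reconstituted yeast mismatch repair. The polymerase alone makes a background product, which almost disappears when the mismatch sensor slightly outnumbers the polymerase's sliding clamp, possibly because the sensor monopolises it. In both cases, capable machinery seems to lose access to something shared.

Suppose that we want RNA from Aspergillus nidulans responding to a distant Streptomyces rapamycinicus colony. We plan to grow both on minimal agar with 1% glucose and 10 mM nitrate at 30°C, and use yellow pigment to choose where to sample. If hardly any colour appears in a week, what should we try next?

This plan lets the users of a limited supply multiply freely, and more users generally means a smaller share for each. The bacterial inducer corresponds to the active site or clamp, although its competing users are all cells of one fungus. A thick colony may therefore be underdosed, and we might abandon a sound pairing. That explanation is unproven, since nutrients could also act directly.

The next attempt should use less fungus, because even minimal medium supports growth too dense to colour clearly. Pour agar without added carbon or nitrogen. Cut two 15 mm wells, filling one with minimal agar for the fungus and the other with the rich medium M79 for the bacterium. After about seven days, sample the thin yellow mycelium before the colonies meet. If RNA is scarce, pool plates instead of enriching them.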